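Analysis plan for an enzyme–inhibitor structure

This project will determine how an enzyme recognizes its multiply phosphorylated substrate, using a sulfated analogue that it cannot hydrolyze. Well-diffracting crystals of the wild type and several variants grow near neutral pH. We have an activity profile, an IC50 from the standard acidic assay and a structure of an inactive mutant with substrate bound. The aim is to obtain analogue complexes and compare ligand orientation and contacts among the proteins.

The main decision will be the soaking pH. A highly charged analogue can lose about a hundredfold in potency across 2.5 units, so simply adding it to mother liquor may leave the site vacant. Neither the activity optimum nor the mutant structure identifies the pH at which the analogue binds.

1. We will measure IC50 at several pH values, from the growth condition to well beyond the activity optimum, holding substrate concentration [S] constant.

2. We will determine Km at each value and, if inhibition is competitive, calculate Ki = IC50/(1 + [S]/Km). Predicted occupancy at ligand concentration [L] will be [L]/([L] + Ki). We will regard this as optimistic because competing ions and crystal packing can weaken binding.

3. Crystals will be grown under their established conditions and transferred to the most inhibitory pH they withstand. If binding proves tight under growth conditions, we will skip the shift.

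4. Soaks will be freshly prepared with precipitant, ligand near its solubility limit and buffer concentrated enough that neither carryover nor ligand moves the pH. Should the data favor pH 3.0, we will start with 0.6 M glycine, 20% PEG 3350, 20% glycerol and 9 mM inhibitor, solubility permitting, for 10–25 minutes at 16 °C.

5. Cryoprotection will preserve the pH, buffer and inhibitor concentration, with PEG raised to 22% and glycerol to 30%. If diffraction declines, we will shorten the exposure or change pH in stages.

6. A complex will be accepted only when omit maps show the complete ligand. A distinctive feature, such as an axial substituent, will fix its orientation before contacts are compared. A solitary tetrahedral peak will be treated as probable phosphate or sulfate. Empty sites will prompt a review of pH ahead of longer soaks or cocrystallization.

The recipe has little validation across enzymes, and leaving out growth salts may itself improve binding. We will check this by assaying with and without those salts, and our own inhibition data will govern the final conditions.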